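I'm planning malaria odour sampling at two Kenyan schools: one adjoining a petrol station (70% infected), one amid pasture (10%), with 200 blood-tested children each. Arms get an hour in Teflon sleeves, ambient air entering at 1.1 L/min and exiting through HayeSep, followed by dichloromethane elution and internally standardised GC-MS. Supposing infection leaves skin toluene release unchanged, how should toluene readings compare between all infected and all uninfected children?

The thing I notice is that ambient air enters the sleeves with no filter mentioned, and one school is beside a petrol station. Toluene is a substantial component of petrol vapour, and HayeSep will trap it whether it came from skin or air.

Is there enough to matter? An hour at 1.1 L/min is 66 L. Taking a rough figure of 10 μg/m³ near the station, that's about 660 ng per sample, against about 30 ng if the pasture air holds 0.5 μg/m³. GC-MS would easily see that difference, and I wouldn't expect skin release to swamp it. The internal standard corrects for recovery and injection, so it won't remove this background.

That would only add noise if both groups shared the exposure equally, but they don't. The station school supplies 140 infected and 60 uninfected children, while the pasture school supplies 20 and 180. So 140 of 160 infected children, or 87.5%, are sampled beside the station, compared with 60 of 240 uninfected children, or 25%. With my illustrative amounts, the infected group would average about 580 ng and the uninfected about 190 ng, before adding any skin contribution.

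So the pooled infected children should read clearly higher, even though infection does nothing to their toluene release. The size depends on wind and station activity, with the ratio of means approaching 3.5 if station air dominates the signal. Within either school, infected and uninfected children should read about the same.

I'd supply charcoal-filtered air to the sleeves and collect empty-sleeve blanks during each session. I'd also compare children within schools, or include school in the model, since those who breathe petrol vapour daily may release some absorbed toluene even into clean air. Otherwise, toluene could look like a convincing malaria marker simply by revealing which school a child attends.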